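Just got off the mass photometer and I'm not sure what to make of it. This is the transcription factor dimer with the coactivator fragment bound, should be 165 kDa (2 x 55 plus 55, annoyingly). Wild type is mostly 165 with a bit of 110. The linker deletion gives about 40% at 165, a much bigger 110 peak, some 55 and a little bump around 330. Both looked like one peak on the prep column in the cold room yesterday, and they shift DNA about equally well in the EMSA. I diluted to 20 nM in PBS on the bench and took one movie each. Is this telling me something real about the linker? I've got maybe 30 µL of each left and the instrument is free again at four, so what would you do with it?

Probably yes. My bet is that the deletion weakens coactivator binding, so the complex holds together on the column but sheds the fragment at 20 nM. The EMSA could easily miss that, since the dimer should bind DNA by itself. One movie each can't separate this from differences in waiting time or a prep short of coactivator, though.

At four, run both at 5, 20 and 50 nM, in duplicate, after a fixed 20 minutes at room temperature. Also record each immediately after diluting to 20 nM. Use low-binding tubes and a fresh calibration; a few microliters of micromolar stock covers everything.

If the mutant's 165 fraction rises with concentration or falls with time, it's dissociating. If it stays put, suspect missing coactivator or a damaged subpopulation, and compare the stocks on a gel. With time left, try your column buffer, in case PBS is contributing.

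The big 110 peak suggests intact dimer, but could also be one subunit plus coactivator. Adding a short DNA carrying your site should shift the dimer preferentially. The 330 is probably two complexes together, and only worth chasing if it recurs.

Keep half of each sample. If the movies remain ambiguous, crosslink a little at stock concentration with BS3 in amine-free buffer, quench and dilute to see what was there beforehand.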